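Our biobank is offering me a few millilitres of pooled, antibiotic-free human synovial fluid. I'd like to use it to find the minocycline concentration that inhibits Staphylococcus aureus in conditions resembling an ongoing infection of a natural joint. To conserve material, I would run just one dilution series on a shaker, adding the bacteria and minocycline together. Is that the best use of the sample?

Spend a little on learning when to dose. S. aureus aggregates in human synovial fluid, and infected joints can contain both microscopic aggregates and visible clumps. Your series would expose cells before either formed.

In bovine fluid, inhibitory concentrations can run roughly 4–30 times above broth values, typically rising further with delayed dosing. Those factors need measuring afresh in your human pool, particularly as results differ among labs. A similar shift would make your single series too optimistic.

Shake 50 µl cultures at about 10^5 colony-forming units/ml, 37°C and 200 rpm. Examine them hourly, with SYTO 9 confocal measurements at 2, 6 and 9 hours and overnight. If your isolate stays dispersed, just compare fluid with broth.

If aggregates enlarge, dose intact wells at each size with 50 µl of double-strength minocycline in the same pool. Count dispersed companion wells to match loads, and include broth and fluid controls dosed at inoculation. Centrifuge and read after 24 hours. Reserve enough fluid for both sizes before committing any to a second drug.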